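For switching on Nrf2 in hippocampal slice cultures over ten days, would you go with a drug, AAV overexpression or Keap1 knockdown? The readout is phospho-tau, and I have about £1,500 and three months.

I'd use a drug, since AAV could swallow most of your money and time, and knockdown is hard to deliver evenly through slices.

Try omaveloxolone, piloting 10, 30, 100 and 300 nM with DMSO at 0.1% or less. Choose the lowest dose that clearly raises Nqo1 mRNA at 24 hours without increasing propidium iodide uptake over ten days. Check that the stress gene Jun stays flat too, since electrophilic activators can stress neurons, which might mask a benefit. Let slices settle for two weeks, then dose with each feed, every two days.

Pool three or four slices per sample, split each animal across treatments, and aim for six animals. Lyse quickly with phosphatase inhibitors and normalise phospho-tau to total tau. Keep handling identical, because cooling increases tau phosphorylation.

Confirm any effect with the non-electrophilic Keap1 inhibitor KI696. AAV is better only if you need cell-specific activation, as drugs mainly induce Nrf2 in glia.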